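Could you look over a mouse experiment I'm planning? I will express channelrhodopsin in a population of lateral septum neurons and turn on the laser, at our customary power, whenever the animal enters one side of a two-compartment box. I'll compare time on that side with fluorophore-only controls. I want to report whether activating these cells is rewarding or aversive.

Test several laser powers, including low ones, and run your fluorophore-only mice at each. In two types of fly mushroom body output neuron, activation switches between attractive and aversive with intensity, relative to controls. Whether mouse neurons do this is open, and your customary power alone cannot tell you. Check that the mice move normally at each power, and test the group-by-power interaction before saying that powers differ. Report the whole series. If the direction holds, name the valence for that range, and if it flips, state it power by power.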